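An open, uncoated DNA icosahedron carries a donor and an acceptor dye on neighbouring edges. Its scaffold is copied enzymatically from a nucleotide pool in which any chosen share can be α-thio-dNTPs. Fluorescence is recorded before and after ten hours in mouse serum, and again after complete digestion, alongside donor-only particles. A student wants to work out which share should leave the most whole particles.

Let E = 1 − I_DA/I_D, using donor intensities with and without acceptor. If a fraction f remains intact, E ≈ fE_initial + (1 − f)E_digested, so f ≈ (E − E_digested)/(E_initial − E_digested).

Now f averages over well-folded and vulnerable, misfolded particles. Substitution protects the backbone but increases misfolding, noticeably at 35% and severely at 50%, even with surplus staples. Hence f peaks while synthesis still works, and maximising substitution overshoots. Choose 15–20%, which roughly doubles f. This range is empirical and approximate, so confirm it with microscopy and a substitution series.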